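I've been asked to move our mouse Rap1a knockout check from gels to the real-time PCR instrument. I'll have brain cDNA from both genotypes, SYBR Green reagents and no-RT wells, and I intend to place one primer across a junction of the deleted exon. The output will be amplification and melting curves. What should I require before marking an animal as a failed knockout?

I should sequence the amplified product before failing any animal. Rap1a's two transcribed retrocopies preserve its exon junctions and outlast the knockout, so shared primers will give curves despite flat no-RT wells. I'll find the intronless copies by searching assemblies with the mRNA, then position my primers around bases that distinguish them. I'll sequence products from both genotypes, cloning any mixtures. Parental bases in a mutant will send me looking for contamination, misgenotyping or incomplete deletion. If I find only copy bases, the animal keeps its knockout designation.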